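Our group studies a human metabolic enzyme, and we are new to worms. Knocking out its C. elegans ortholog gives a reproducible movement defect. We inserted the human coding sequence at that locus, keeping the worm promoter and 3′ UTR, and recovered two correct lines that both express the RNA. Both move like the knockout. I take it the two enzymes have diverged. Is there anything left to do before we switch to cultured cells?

Yes, because divergence is only one explanation. An allele like yours can appear null even when a single copy of the human gene could do the job. RNA does not demonstrate sufficient enzyme, and your two lines would share any weakness in the design.

Overexpress the cDNA in the relevant tissue from an extrachromosomal array. If movement improves, revise the knock-in so that the worm promoter drives GFP::T2A and your in-frame coding sequence, ending in a stop codon and the unc-54 3′ UTR. Put the loxP-flanked neomycin resistance and pharyngeal GFP cassette next, and leave it there. Adopt every element, since we do not know which ones matter. This is established only for PTEN at daf-18, so you must verify it for your enzyme.

To do that, make a matching allele without the human gene and score both beside wild type on the same day. Incomplete recovery is acceptable if it clearly exceeds differences among plates.

If your gene needs its own 3′ UTR regulation, or the enzyme cannot cooperate with worm partners, model variants at conserved positions in the worm gene.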